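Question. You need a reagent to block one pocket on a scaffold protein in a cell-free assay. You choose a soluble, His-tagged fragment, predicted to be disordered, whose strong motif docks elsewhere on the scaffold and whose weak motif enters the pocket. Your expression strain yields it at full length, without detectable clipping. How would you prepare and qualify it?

Model answer. Proteolysis is the usual fear with disordered proteins, but this one stays intact. More important is that a weak contact depends on being delivered by the rest of the molecule. Processing can spare such a contact while removing its support: trimming the sugar tips of one antitrypsin variant cancels a remaining fucose's benefit to protease binding, probably because it acts through those tips.

Here, denaturation could erase local structure that aligns the motifs, leaving a reagent that docks but blocks poorly.

Even without a predicted domain, the fragment should therefore be purified natively, since removing denaturant may not restore it. Use cold lysozyme lysis and nickel chromatography, without urea, guanidine or heating. Overall binding can conceal the defect, so titrate it against a pocket-specific probe by fluorescence polarization. Its competition constant should approach its overall dissociation constant.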